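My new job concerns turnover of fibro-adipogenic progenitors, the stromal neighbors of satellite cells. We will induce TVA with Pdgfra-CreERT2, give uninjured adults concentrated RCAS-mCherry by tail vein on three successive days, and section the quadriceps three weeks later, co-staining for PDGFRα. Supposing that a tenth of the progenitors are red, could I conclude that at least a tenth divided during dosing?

Mistaken cell identity isn't much of a concern, given the co-stain. What bothers me is using a tool's preference as proof of a cell's state. A bias can leave plenty of exceptions, particularly when disfavored targets are abundant and exposure is repeated. If RCAS labels any resting progenitors, I'd count them as having divided and could overstate turnover.

Next door, this dosing can transduce enough TVA-bearing satellite cells to score a knockdown without injury, with control-labeled cells over 95% Pax7+ and under 5% MyoD+ at three weeks. A fairly loose dependence on mitosis may explain it, though resting at harvest doesn't prove resting at infection. Reports conflict even there, so for stromal cells it's only a suspicion.

I'll give EdU throughout dosing, include injected mice lacking TVA, and score EdU in red and unlabeled progenitors. Many red, EdU-negative cells above background would argue that labeling doesn't require division. I'll take my turnover estimate from the EdU.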